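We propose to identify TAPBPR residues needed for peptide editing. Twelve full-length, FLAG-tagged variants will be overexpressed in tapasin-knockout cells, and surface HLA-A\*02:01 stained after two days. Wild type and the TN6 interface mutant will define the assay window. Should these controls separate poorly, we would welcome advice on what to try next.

Your window assumes that a disabled protein stays silent when abundant. Yet mutations often spare some function, which overexpression magnifies. In yeast, an enzyme and its catalytic mutant can both stop growth when strongly induced, probably because the mutant still works slightly.

Expect poor separation here too, with editing-defective variants passing as functional. TN6 loses binding to folded MHC-I, but with its native transmembrane domain and tail it still rescues, probably by chaperoning nascent molecules inside the cell.

The remedy is particular to TAPBPR: fuse its luminal domain to the HLA-G transmembrane domain, so that it reaches the surface. Test wild type and TN6 in both formats, scoring fluorescence as (mutant − empty vector)/(wild type − empty vector). Move your twelve variants into the chimera once its wild type rescues and its TN6 scores near zero.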